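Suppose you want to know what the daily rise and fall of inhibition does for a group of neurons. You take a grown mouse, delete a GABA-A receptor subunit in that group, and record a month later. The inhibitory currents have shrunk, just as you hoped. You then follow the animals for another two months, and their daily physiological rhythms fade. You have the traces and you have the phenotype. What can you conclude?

Very little, until you look at the tissue. Neurons deprived of inhibition for weeks can die. With the γ2 subunit, they can seem merely overactive at one month and be degenerating at two or three. Your electrode won't warn you, because you can only patch a survivor. And dead neurons can flatten a rhythm just as living, unresponsive ones can.

So set animals aside at four, eight and twelve weeks. Stain for cleaved caspase-3, count neurons without relying on the viral label, and give wild types the same Cre virus. Ask whether the physiology changed before the degeneration began. Chronic excitation doesn't always kill, and the evidence here is mostly qualitative and from one nucleus, which is why you check your own.

Now, how would you remove only the rhythm? Let Cre delete the native gene and switch on a constantly expressed copy. Do it in adults, since development can compensate. Then verify level, near-normal protein at four times of day, inhibition that persists equally by day and night, and living cells at the end.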